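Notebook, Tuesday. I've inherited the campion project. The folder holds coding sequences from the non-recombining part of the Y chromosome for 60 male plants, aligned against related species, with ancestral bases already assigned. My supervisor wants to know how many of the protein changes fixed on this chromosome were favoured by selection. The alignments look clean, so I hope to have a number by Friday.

Ordinarily I'd keep variants at 15–75% and take a = kA − kS × PA/(PS + 1), with k for fixed differences, P for polymorphisms, A for replacement and S for silent. But a sweeping Y carries its slightly damaging mutations to fixation. Their trace lies above 75%, and deleting it would probably inflate my answer.

So which process dominates? I'll split variants at 15% and 75% and get each bin's R = PA/(PS + 1). I also need W, the bin's average of i times the number of variants in i plants, zeros included. Then I'll resample whole sequences for intervals on three contrasts:

- D1 = R(low) − R(mid).
- D2 = WA(mid) − WA(high).
- D3 = 2WA(high) − WA(mid) − WS(high) × R(all).

If D1 is convincingly positive and my ordinary estimate is positive too, I'll restore the unfixed variants above 75%. If D1 is around zero, D2 negative and D3 positive, rival beneficial mutations are lingering there, and the ceiling stays. Very negative D2 without positive D3 means background selection, whatever D1 says, and I'd consider asymptotic McDonald–Kreitman extrapolation.

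These rules rest on constant-size simulations, so I'll show both windows with counts.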